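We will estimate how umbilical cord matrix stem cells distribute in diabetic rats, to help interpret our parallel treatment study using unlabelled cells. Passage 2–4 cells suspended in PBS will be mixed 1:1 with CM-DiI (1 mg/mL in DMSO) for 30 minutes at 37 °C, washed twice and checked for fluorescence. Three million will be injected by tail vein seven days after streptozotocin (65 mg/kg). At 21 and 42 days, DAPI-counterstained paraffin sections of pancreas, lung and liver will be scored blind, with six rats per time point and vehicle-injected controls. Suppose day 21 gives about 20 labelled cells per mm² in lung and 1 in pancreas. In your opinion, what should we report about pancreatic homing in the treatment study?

Let's follow the cells from the labelling tube. Mixing the suspension 1:1 with dye stock puts them in 50% DMSO with 500 µg/mL CM-DiI for half an hour at 37 °C. Ordinary labelling uses a few µg/mL and well under 1% DMSO, and even cryopreservation uses only about 10%, kept cold. Mild impairment by the dye would be tolerable for a rough distribution study, but this solvent exposure should kill most or nearly all of the cells.

The washes won't reveal that. Dead cells and large fragments still pellet, and their membranes stain brightly, so the fluorescence check will pass. Such a high concentration of a poorly soluble dye may also produce aggregates that travel with the pellet.

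After tail vein injection, that material reaches the lung capillaries first and largely lodges there, with smaller debris passing on to liver and spleen. Macrophages then take it up, and the label can persist in them for weeks and survive paraffin processing. On your sections, a rat macrophage containing dye has a DAPI-positive nucleus and scores as a labelled cell. Vehicle controls contain no dye, so they cannot expose this. The occasional pancreatic signal could easily be a phagocyte in streptozotocin-injured tissue. Live cells also lodge mainly in lung, so a 20:1 ratio would look plausible without telling you that anything survived.

I would report that pancreatic homing in the treatment study was not determined. These counts most likely describe label from killed cells, and support neither low homing nor its absence for your healthy, unlabelled cells. If the 1:1 ratio actually refers to a diluted working solution, confirm that from the bench record. Otherwise, repeat with about 1–2 µM dye and at most 0.5% DMSO, verify viability and reattachment, and include a killed, labelled-cell control. Confirm donor identity with a species- or sex-specific marker, as appropriate, alongside CD68 staining. That donor marker could also test the treatment study's own tissues directly.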